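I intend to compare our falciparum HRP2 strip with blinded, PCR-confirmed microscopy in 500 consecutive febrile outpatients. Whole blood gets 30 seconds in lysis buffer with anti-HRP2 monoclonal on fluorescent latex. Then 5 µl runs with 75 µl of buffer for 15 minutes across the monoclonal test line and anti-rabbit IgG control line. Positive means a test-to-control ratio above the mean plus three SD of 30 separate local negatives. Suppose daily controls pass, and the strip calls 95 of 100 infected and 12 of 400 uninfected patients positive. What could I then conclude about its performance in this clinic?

Let's first check whether anything saturates or runs short of time. At a high HRP2 level of roughly 1 µg/ml, 5 µl carries at most 5 ng, around 0.1 pmol, against roughly a few picomoles of antibody on a typical test line. A hook effect strong enough to erase a positive would need far more antigen, so we would expect it rarely. Thirty seconds is brief, but detergent lyses red cells within seconds, and binding continues during the run. Any misses from either cause are already counted among our five.

HRP2 also lingers for weeks after parasites clear, which could explain some of the 12 false positives. Those are real errors for diagnosing current infection, and consecutive enrolment captures them at this clinic's own rate. Our cutoff came from separate negatives, so we haven't tuned it to these results.

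We can conclude that, against PCR-confirmed microscopy, sensitivity is 95% (95% confidence interval roughly 89–98%) and specificity is 97% (roughly 95–98%). At this 20% prevalence, positive predictive value is 95/107, or 89%, and negative predictive value is 388/393, or 98.7%. That is good performance in this clinic's febrile outpatients, using this protocol and cutoff.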